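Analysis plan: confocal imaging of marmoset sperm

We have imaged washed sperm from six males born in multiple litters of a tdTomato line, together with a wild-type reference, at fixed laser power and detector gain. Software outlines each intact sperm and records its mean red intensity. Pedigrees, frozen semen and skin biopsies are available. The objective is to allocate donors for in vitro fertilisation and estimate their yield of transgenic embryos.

Donor eligibility will be fixed by PCR before intensities are examined. Imaging measures protein, and sperm from a non-carrier with a transgenic littermate can fluoresce substantially. How often this happens is unknown, so we will report each male's intensities beside his genotype. Blood and raw biopsies will not be used for genotyping, because they can contain sibling cells acquired before birth.

We will test sperm DNA against known positives and negatives. We will also test fibroblasts after culture, freezing, thawing and at least five further days of growth, including a host-gene control. Identically treated cells from a female with a male littermate must be SRY-negative to demonstrate blood-cell depletion.

Males positive in both materials will qualify. Those negative in both will be excluded regardless of brightness. Faint or mismatched results will trigger retesting with purified sperm.

Expected yield will be 1 − 0.5^n, where n counts inherited, unlinked, hemizygous insertions. Intensity will enter neither this estimate nor any donor ranking. Resulting infants will be genotyped from depleted fibroblasts.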